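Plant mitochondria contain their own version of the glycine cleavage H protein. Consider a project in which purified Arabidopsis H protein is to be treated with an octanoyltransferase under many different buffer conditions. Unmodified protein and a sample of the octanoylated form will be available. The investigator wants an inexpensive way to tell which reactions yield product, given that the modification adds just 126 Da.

Mass alone is no reason to reject SDS-PAGE. His-tagged E. coli GcvH runs visibly faster on a 12% gel once octanoylated, although this is not established for the plant protein. First run unmodified protein, product and a 1:1 mixture in adjacent lanes. If the mixture gives two H protein bands, ignoring any enzyme band, screen the buffers by gel, using the references to identify product and including a no-enzyme control. If it gives one, confirm by intact mass that product formed, then try HPLC or native PAGE.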